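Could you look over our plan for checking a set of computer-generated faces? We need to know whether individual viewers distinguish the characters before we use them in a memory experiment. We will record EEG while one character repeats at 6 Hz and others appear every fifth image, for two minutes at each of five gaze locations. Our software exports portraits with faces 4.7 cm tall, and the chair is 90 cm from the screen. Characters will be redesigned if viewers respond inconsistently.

Render the faces at least 10.6 cm tall before recording anyone. That takes them from 3° to just over 6.7°, beyond which detection improves little. At your current size, even photographs would leave only about one adult in seven significant at every location, so you could end up redesigning perfectly distinct characters. Compact portraits cannot be trusted to equalize gaze locations either.

Keep all five locations if possible. Otherwise, fixation just below the nasion is a sensible compromise, although its superiority is unproven.

Choose oddball harmonics from the group spectrum, omit multiples of 6 Hz, and sum them over pooled occipitotemporal electrodes for each viewer and location. Count a response when it lies more than 1.64 standard deviations above the mean of about 20 surrounding bins, after discarding the adjacent and two most extreme bins. Use the base peak only to verify synchronization.

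With adequately sized photographs, expect roughly two thirds of viewers to pass everywhere. Synthetic faces may behave differently, so include photographs of equal size as a benchmark, and repeat doubtful recordings before changing any character.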